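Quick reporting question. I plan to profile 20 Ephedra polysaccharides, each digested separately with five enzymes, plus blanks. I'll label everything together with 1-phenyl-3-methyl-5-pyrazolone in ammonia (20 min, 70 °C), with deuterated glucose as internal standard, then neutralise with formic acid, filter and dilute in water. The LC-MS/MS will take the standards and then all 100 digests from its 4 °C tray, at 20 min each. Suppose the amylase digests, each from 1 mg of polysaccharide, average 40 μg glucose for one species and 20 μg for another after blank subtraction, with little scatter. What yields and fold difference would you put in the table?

Following the glucose from the polymer, amylase releases some as free sugar and can leave the rest as maltose and dextrins. Those aren't counted, so your number describes free glucose released and won't give total starch. Glucose arriving with the enzyme comes off in the blank.

From labelling onwards, any glucose left unreacted, held on the filter or suppressed in the source is matched by the deuterated standard, so those losses cancel.

The tray is the remaining place to lose it, since 100 runs at 20 minutes take about 33 hours, and the derivatives could decay after the standards have run. Faking a twofold difference would require one species' glucose to fall by half relative to its internal standard. Decay should be slow in cold, neutralised solution, and both forms of glucose decay essentially together, so the ratio holds regardless of run position.

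I'd enter 40 and 20 μg glucose released per mg polysaccharide, or 4.0% and 2.0% by mass, with a 2.0-fold difference. Label the column as blank-corrected glucose released by amylase. If you want the fraction of polymer mass converted, multiply by 162/180 to get 3.6% and 1.8%, which leaves the fold difference unchanged.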